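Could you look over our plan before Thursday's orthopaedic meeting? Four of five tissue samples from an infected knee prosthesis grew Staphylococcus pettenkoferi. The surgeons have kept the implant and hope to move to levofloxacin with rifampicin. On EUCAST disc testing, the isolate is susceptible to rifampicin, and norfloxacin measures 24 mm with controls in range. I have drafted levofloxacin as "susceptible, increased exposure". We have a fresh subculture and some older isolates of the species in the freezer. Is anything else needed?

Please change levofloxacin to pending and measure its MIC. Although 24 mm clears the 17 mm screen, this species usually gives about 36 mm, and resistant isolates can read 22–25 mm. Your controls would look normal either way, because the weakness lies in applying one cutoff across the genus. If levofloxacin is inactive, rifampicin would effectively be given alone, and resistance to it emerges readily.

1. Today, verify the species identification and start levofloxacin broth microdilution from your subculture. With bone involved, I would consider this even for a large zone.
2. Tell the surgeons that levofloxacin is unresolved. The reduced zone is grounds for testing, but it does not establish resistance.
3. Tomorrow, read the MIC against EUCAST version 15. Your draft stands if the value is above 0.001 and no higher than 1 mg/L. Anything above 1 mg/L is resistant.
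4. If it is resistant, confirm the disagreement with a gradient strip. Once confirmed, report resistance despite the screen, so that the team can choose another partner drug. Sequencing gyrA and parC would add support, but the report need not wait for it.
5. If neither you nor a referral laboratory can test it, issue "not determined". Explain that the norfloxacin screen can miss levofloxacin resistance in this species.

For future isolates, request an MIC whenever a passing zone is under roughly 30 mm. Also test those that fail the screen if the drug is wanted, as some resist norfloxacin only.

The 30 mm figure has not been validated, and the evidence behind it is slight, so put your freezer collection to use. Take one isolate per patient, plot norfloxacin zone against levofloxacin MIC, and move the trigger near the lower edge of the main group of large zones. Your miss rate is the number of resistant isolates passing the screen divided by the total number resistant. Your routine for S. aureus can stay as it is.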